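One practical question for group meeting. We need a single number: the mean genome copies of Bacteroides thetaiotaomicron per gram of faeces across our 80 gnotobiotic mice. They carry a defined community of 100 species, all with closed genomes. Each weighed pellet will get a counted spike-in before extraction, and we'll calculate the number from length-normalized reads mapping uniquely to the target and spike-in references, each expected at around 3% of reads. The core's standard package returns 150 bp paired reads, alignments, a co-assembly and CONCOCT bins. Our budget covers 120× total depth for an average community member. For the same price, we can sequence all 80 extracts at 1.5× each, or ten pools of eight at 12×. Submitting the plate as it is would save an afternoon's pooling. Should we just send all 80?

The thing that gives me pause is 1.5×, which sounds thin. But the usual demands for higher coverage come from assembling genomes or calling variants, where you need repeated reads over each base. You already have closed genomes and only need to count reads. The co-assembly and CONCOCT bins never enter your calculation, so their quality shouldn't drive the choice.

Are there enough reads to count, then? Assuming a typical genome of 4 Mb, 100 species at an average of 1.5× gives 600 Mb per mouse, or two million read pairs. At 3% each, the target and spike-in get about 60,000 pairs apiece, making the counting error on their ratio roughly 0.6%. That should be tiny beside the variation between mice, and the denominator is far too large for low counts to bias the ratio appreciably.

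I'd next wonder about related Bacteroides sharing sequence with your target. With every genome known, ambiguous regions are identifiable, and normalizing to uniquely mappable length handles them. Even losing half of both counts would leave the error below 1%. Any difference in extraction efficiency between spike-in and target is already present in the extracts, so pooling wouldn't help there either.

Could pooling give you a better mean, since that's all you want? Both options sample the same 80 mice with the same total reads, so there is no real gain in precision. A pool also gives you summed target divided by summed spike-in, which weights each mouse by how much spike-in its extract contributes. That need not equal the ordinary mean per gram when pellet masses and recoveries vary. Separate libraries let you use each pellet's own mass and spike-in directly, and the usual reason to pool, saving on library costs, disappears when the price is the same.

Yes, send all 80 as they are, calculate copies per gram for each mouse, and average those values. I'm very confident you lose nothing useful by skipping the pooling.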